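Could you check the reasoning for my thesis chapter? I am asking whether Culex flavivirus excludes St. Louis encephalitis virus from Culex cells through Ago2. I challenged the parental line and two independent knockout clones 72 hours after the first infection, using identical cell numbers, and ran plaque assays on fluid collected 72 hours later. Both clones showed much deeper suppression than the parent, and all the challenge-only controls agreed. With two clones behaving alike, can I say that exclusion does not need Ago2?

You cannot say that yet, because both clones may share the same vulnerability. Removing Ago2 can turn a well-tolerated infection into a destructive one. Low plaque counts would then reflect failing host cells, even if true exclusion had been abolished. Your starting numbers cannot capture losses during the final 72 hours, and your controls lack the virus suspected of causing them.

Plate all three lines with and without Culex flavivirus, omit the challenge, and keep them for the full six days. Check morphology and MTT signal on days three through six. Divide each infected reading by its own line's mock reading and multiply by 100. Present this percentage with each exclusion value, log10(challenge-only titre / pre-infected titre).

Should the clones stay as healthy as the parent, your claim becomes reasonable. Should they decline, write that their deeper suppression probably reflects cytopathic effects and that the requirement for Ago2 remains unknown, then build the chapter around the parental line. Evidence across different viruses is thin, which is why you need to measure this for yours.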